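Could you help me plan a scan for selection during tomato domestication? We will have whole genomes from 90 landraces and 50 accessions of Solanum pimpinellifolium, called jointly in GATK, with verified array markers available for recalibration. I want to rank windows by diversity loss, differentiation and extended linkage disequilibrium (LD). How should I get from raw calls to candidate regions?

A hasty scan could rank windows partly on calling noise. In at least one tomato chromosome region, variant quality score recalibration (VQSR) on markers as supplied passes about a quarter more SNPs than training on cleaned markers with a slightly higher prior. Among disputed SNPs, the cleaned recipe better matches the LD decay and population clusters of a deeply sequenced, hard-filtered benchmark.

Locate your markers in the raw joint calls, and discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Make the remainder your training and truth set at a 95% prior (Phred 13). Fit DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then apply the model to all raw SNPs at 99.9% sensitivity.

Losing real wild alleles would distort your diversity ratios, so repeat with uncleaned markers at identical settings. Compare LD between the extra SNPs and shared ones of similar frequency and missingness. If the extras are plentiful and equally good, validate a few from divergent accessions and restore the extras if confirmed. Otherwise, scan the cleaned callset.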